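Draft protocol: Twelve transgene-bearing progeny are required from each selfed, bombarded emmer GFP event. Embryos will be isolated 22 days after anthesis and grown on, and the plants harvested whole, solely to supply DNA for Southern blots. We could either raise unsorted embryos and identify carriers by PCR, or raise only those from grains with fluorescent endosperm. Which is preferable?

Comments: Sorting judges one tissue by another, which can mislead when expression is needed in the second. In bombarded wheat, glowing endosperm overpredicts glowing seedlings by about a tenth, and sometimes entirely.

Here, however, only DNA is wanted. Embryo and endosperm arise from genetically matching gametes, so they normally inherit the same inserts, and a silent carrier supplies those as well as a fluorescent one does. Sorting is sound, and saves both PCR and space.

1. Score the endosperms from each event.
2. Plate embryos from twelve positive grains, with the usual spares for failed germination.
3. Grow the plants and extract their DNA, whether or not they fluoresce.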